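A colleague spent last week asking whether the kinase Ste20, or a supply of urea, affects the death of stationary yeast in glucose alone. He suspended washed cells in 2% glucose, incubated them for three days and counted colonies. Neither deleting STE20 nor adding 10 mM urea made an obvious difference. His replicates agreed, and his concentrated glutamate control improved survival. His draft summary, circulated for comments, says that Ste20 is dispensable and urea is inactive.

The work supports a narrower statement: no protection was detected at 2% glucose. That concentration, 110 mM, is roughly ten times the amount needed for maximal killing. Control cells die to a similar extent across this range, but around three logs of rescue can be lost at its upper end. Agreement among replicates cannot reveal the loss. Nor can glutamate, since enough of it gives some protection even in high glucose.

The experiment should be repeated as follows.

First, measure wild-type survival at 0, 2, 4, 6, 8, 10, 20 and 110 mM glucose. Standardize everything else, for example by using washed 48-hour cells at OD600 1.3 in 2% sorbitol for 72 hours at 37°C.

Second, locate the lowest concentration beyond which survival stops falling, and make sure that the flattening is not caused by empty plates. If there is no time for the series, use 10 mM, or 0.18%.

Third, and most importantly, test the mutant and urea at that concentration alongside 110 mM. Merely sampling the 2% tubes earlier is not known to help.

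Fourth, supply urea at 1, 10 and 110 mM, because a poor nitrogen source may act only when concentrated. Include tubes without glucose, but continue even if urea harms those cells. It can be toxic alone and still protect against low glucose.

Fifth, express survival as the final viable count over the initial count, and protection as log10(test survival / control survival). Compare the two doses directly, with confidence intervals, remembering that a nonsignificant effect may still be a modest one.

Finally, measure residual glucose in the low-dose supernatant to rule out depletion, and examine any rescue with reactive oxygen and propidium iodide stains after an hour.

The revised summary should label protection limited to low glucose as dose-dependent. Knowledge here is confined to one auxiotrophic background, so he should titrate again if he changes strain or density, and should not extend his conclusions to exponentially growing cells.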